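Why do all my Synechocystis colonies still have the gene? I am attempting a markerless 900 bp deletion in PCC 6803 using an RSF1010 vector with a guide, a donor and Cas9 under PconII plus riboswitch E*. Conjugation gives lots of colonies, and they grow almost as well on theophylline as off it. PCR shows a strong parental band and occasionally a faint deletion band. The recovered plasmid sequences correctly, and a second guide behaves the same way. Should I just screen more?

I would rebuild the cassette. Healthy transformants only show that leak is tolerable. Induced Cas9 must also deal with around twenty chromosome copies, and little killing with two guides and an intact plasmid points to insufficient expression.

Put Ptrc, its 5′ UTR, the constant region and riboswitch B ahead of untagged Cas9. The promoter supplies output while B holds down the background. Keep the whole leader, and skip LacI and IPTG. Don't substitute riboswitch C, which leaks even though it is weak. Also add PnrsB driving LVA-tagged MazF, since this vector won't readily leave by itself.

Select without theophylline. Suspend three fresh colonies separately at an OD730 of 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline. After 10–14 days, genotype green survivors, restreak mixed ones on inducer, and cure clean ones on nickel.

The case against PconII is thinly documented, so run your old plasmid and a control without Cas9 expression alongside. Compare the fraction surviving multiplied by the fraction of survivors edited.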